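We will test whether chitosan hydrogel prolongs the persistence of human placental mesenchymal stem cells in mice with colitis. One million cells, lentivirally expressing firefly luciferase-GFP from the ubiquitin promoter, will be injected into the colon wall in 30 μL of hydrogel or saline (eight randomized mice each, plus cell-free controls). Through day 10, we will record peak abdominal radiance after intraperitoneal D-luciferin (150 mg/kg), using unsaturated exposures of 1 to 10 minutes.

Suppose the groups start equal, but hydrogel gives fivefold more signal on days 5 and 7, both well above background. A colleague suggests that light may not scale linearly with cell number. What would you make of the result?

The colleague's concern can be sized against the result. Luciferase output is approximately proportional to viable cell number when expression, substrate supply and depth are comparable. Here the exposures are unsaturated, the signals exceed background, radiance accounts for exposure time, and recording the peak accommodates differences in luciferin arrival. The ubiquitin promoter is also relatively stable. For nonlinearity to explain everything, equal numbers of cells would have to differ fivefold in brightness, which is unlikely under these conditions.

The gel itself could alter light per cell through oxygen supply, luciferin diffusion or scattering. However, the equal starting signals argue against a large fixed effect, and a diffusion barrier would tend to dim the hydrogel group. Later differences in inflammation or perfusion could shift the ratio somewhat, but are unlikely to produce all of it on two separate days.

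The result therefore supports the conclusion that chitosan hydrogel prolongs the persistence of viable cells, with roughly fivefold more present on days 5 and 7. That figure is an estimate rather than an exact cell count. It does not separate better survival from better local retention or some proliferation, and it does not by itself establish therapeutic benefit.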